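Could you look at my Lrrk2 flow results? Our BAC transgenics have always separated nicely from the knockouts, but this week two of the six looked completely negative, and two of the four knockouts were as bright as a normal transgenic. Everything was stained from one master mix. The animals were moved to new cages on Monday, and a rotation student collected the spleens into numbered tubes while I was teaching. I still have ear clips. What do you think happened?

Most likely two transgenics and two knockouts were swapped, either during spleen collection or at Monday's cage move. Two errors in each direction, with normal-looking bright and negative signals, fit exchanged identities, and a shared master mix could hardly make a knockout bright.

1. Compare the tube numbers with the cage cards and collection order, and ask the student to talk you through the harvest without suggesting blame. Two cages taken in reverse order would explain it. Check your plate map and file names too.
2. Genotype leftover spleen or cells from all ten tubes alongside the ear clips, testing for the BAC transgene and the knockout allele. The spleen DNA is the key, because clips taken earlier only tell you what each mouse should have been. Even fixed cells often work with a short amplicon.
3. If the spleens match the staining but disagree with the clips, the mice or tubes were swapped. If both match the staining, the genotype records were wrong. If both match the records, restain or blot leftover material, since the mix-up probably happened during staining or acquisition.

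Relabel samples only on DNA evidence, and otherwise exclude the run. Check any remaining mice from Monday's move before using or breeding them, and next time freeze a tail tip under each tube number at harvest.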